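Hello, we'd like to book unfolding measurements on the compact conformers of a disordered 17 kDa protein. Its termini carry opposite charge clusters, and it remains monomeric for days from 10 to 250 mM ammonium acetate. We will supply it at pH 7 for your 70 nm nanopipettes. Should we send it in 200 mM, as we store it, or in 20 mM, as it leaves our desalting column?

Thanks for asking. People generally worry about aggregation when buffers change, but both choices lie within the range where your protein stays monomeric.

What catches my attention is carrying a concentrated storage ingredient into the measurement. Something harmless for keeping a sample can, through many weak interactions, suppress the behaviour you hope to see. The protease inhibitor PAI-1 keeps well in strong ammonium sulfate, yet that salt also masks its sensitivity to copper, possibly by stabilising it or weakening copper binding.

For your protein, the behaviour at stake is the two termini drawing together. At 200 mM, the surrounding ions would screen their attraction, and the sprayed ions would retain the resulting expansion. You would lose precursors and underestimate how compact the chain can be.

Please send the 20 mM sample. Ammonium acetate evaporates during spraying, but it counts fully towards ionic strength beforehand, and raising it shifts chains like this to higher charge and extended shapes. Leave out NaCl too, since its screening outweighs any tightening from sodium adducts. We'll begin with gentle source conditions and record mobility for each charge state, then run the unfolding ramp on an intense, low-charge ion that proves compact.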